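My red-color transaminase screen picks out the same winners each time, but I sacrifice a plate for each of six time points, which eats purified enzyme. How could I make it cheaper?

Drop to one time point for routine screening. Since the same winners keep emerging, the other five plates are probably adding little. Go through your existing data and choose the earliest time that reproduces the ranking, with middling enzymes clearly above background and the best still climbing. That alone cuts enzyme use sixfold. Keep a second, late point if you care about stability or final yield.

Next, shrink the reactions. Half-area 96-well plates give about the same path length with half the volume, and 384-well plates work at 30 to 50 µL if you seal them well. You can also try halving the enzyme and doubling the incubation, although this favors the more stable enzymes.

If you need curves, read one plate repeatedly through clear adhesive PCR film that stays on throughout. If your donor is nitrophenylethylamine, shake the plate upside down so the red precipitate collects on the adhesive as a transparent, measurable layer, and turn it upright for each reading at 440 nm. This is linear to about 1 mM product in standard 200 µL wells, but check your film and volume with fully reacted pyruvate standards. Alternatively, take small quenched aliquots from one reaction per finalist and measure them by HPLC.

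Before switching, run the cheaper format once with a strong, a middling and a weak enzyme to check that their order holds. Keep duplicates, blanks and one reference enzyme on every plate so that you can compare runs without retesting all the old winners.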